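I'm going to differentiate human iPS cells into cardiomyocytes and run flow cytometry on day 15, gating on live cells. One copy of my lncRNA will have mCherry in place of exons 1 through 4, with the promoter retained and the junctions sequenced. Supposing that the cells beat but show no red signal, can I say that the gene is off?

Best answer: You would be judging a normal gene by a copy stripped of its body. Any regulatory or splicing information stored there disappears too, so the edited copy can be quiet while the normal one works. Your mCherry could thus label expressing cardiomyocytes as negative.

Keeping the promoter doesn't guarantee reporting. At mouse Hotair, near-complete lacZ replacement from exon 1 produces a knockout phenotype but fails to report, whereas an exon 2 version reports accurately. That is one locus with an unconfirmed mechanism, so in your cells it is only grounds for checking.

Run RT-qPCR on unedited day 15 cardiomyocytes, and put known mCherry-positive cells through the cytometer. Absent RNA would support "off" at that stage. If RNA is present and the instrument detects the control, suspect your allele, and either measure RNA directly or build and validate a reporter that preserves exon 1 and the first intron.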